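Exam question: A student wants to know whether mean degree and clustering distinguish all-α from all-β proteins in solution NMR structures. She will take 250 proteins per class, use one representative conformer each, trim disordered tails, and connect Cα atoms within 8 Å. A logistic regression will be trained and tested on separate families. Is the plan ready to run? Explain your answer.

Model answer: Leakage between homologues is the familiar danger, but splitting by family addresses it.

The weakness is that a general question about two measures rests on a single construction setting. Any threshold loose enough to admit similar patterns from both groups can make a capable measure appear blind.

For high-resolution crystal structures, 8 Å is that loose, probably because sheets then form triangles as helices do. NMR structures share this backbone geometry, so she should suspect a false negative.

The plan is therefore not ready. In crystal structures the overlap comes mainly from the cutoff: the same averages work near 5.5 Å, though no longer at 5.0 Å. She should cover 5.0–8.5 Å, retaining sequence neighbours and spacing values closely between 5 and 6 Å. Because the optimum is not established for NMR models, she must choose it on her training families. Improved test accuracy in both classes would confirm the suspicion, and she should report the span of cutoffs that achieves it.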